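The antibody MEM154 brightly stains a donor's natural killer cells if they carry the V form of a certain receptor. Put that form into a cell line, however, and staining can be so faint that you'd assign the other form. The line probably just displays too few receptors.

Now consider the fly intestine, where the usual reporter of Notch activity marks cells with strong signalling. Stem cells signal weakly and appear blank until you change reporters. Both tests have a bar set for strong performers, and everything beneath it reads as zero.

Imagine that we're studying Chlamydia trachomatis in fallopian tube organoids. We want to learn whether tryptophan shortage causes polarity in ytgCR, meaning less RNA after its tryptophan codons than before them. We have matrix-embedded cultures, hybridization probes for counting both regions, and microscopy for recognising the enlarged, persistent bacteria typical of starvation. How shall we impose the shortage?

It's tempting to adjust conditions until the familiar sign appears, but that sets the bar by whichever process yields first. Enlarged bacteria would stand in for the bright cells, polarity for the faint ones, and we might announce that organoids abolish it. Unlike those examples, ours wouldn't be rescued by another detection method, because mild stress may never produce the effect.

With serovar L2 in cell lines, tryptophan-free medium can bring persistence and strong trpRBA induction without ytgCR polarity. Neither sign makes a negative trustworthy. Organoids may behave likewise, so compare replete medium, tryptophan-free medium with vehicle, and tryptophan-free medium with the tRNA-charging inhibitor indolmycin, starting at 120 µM. Cross-check with titrated interferon-gamma. Add probes for ytgD and ytgA, and demand a treatment-induced fall in ytgD:ytgA before interpreting any negative.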